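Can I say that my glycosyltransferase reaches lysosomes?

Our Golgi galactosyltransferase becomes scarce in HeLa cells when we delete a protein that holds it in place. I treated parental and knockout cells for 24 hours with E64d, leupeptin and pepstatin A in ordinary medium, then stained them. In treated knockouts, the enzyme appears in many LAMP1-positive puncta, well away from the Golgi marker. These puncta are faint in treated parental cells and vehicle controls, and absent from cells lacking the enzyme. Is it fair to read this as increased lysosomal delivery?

Best answer: Yes. Location after treatment becomes misleading when the drug also interferes with transport. Long bafilomycin A1 incubations, for instance, disturb Golgi and endosome acidification and can apparently strand an enzyme in the Golgi before it reaches the site of its destruction.

Your cells received only protease inhibitors, which slow digestion while leaving the proton pump working, so that concern does not apply. Go ahead and quantify the background-corrected signal in LAMP1 compartments as a fraction of whole-cell signal. Compare the genotypes across replicates, and report the increase as evidence of lysosomal delivery.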